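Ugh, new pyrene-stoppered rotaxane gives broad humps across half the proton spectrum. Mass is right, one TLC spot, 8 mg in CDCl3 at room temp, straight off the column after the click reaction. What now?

Wash out residual copper first. Triazoles in rotaxanes can carry it through silica, and a trace of copper(II) broadens nearby signals. Dissolve the sample in 10 mL of dichloromethane, stir vigorously with 0.1 M EDTA in dilute ammonia for 30 minutes, wash with water, dry and rerun in fresh CDCl3. If you have an ammonium station, use neutral EDTA and finish with an aqueous ammonium hexafluorophosphate wash.

Your existing spectrum may already distinguish the main possibilities:

1. Copper is likeliest if the triazole proton and its neighbours are worst affected. Repeat the wash if they only partly sharpen.
2. Slow shuttling or ring rotation is likely if the macrocycle and station signals are broad but the stoppers are sharp. Run at 50 °C to sharpen them, or around −40 °C to resolve separate forms. That would be normal rotaxane behaviour, needing no further purification.
3. Pyrene stacking is likely if the pyrene signals are broad and upfield. Dilute a portion fivefold and look for sharpening and downfield movement. Warming helps both stacking and exchange, so dilution is the deciding test.

If the humps persist, try DMSO-d6 at 80 °C on just 1 to 2 mg, since recovery is awkward. Old CDCl3 can also cause broadening by partly protonating basic sites, so pass it through basic alumina. Hold off on another column, which would cost material and probably change nothing.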